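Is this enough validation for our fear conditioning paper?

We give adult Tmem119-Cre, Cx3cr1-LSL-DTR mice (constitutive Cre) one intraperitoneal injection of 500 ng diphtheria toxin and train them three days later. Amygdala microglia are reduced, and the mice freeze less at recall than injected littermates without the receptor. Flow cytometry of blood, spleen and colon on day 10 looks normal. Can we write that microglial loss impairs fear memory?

Not yet, because you have probably removed lung interstitial macrophages too. They express Tmem119 and Cx3cr1 in adulthood, and you should expect about 50 ng to clear most of them within a day while sparing microglia. Normal blood, spleen and colon cannot exclude this. Day 10 is also too late, as the lung refills in about a week after a low dose.

Look up both genes in a multi-organ atlas and collect lung plus any other matches. Compare 0, 50, 150 and 500 ng, keeping your littermate controls. Sample these tissues with brain on days 1, 3 and 7 and at recall.

Among live CD45-positive lung cells, set aside F4/80-positive, CD11c-high alveolar macrophages, which would mask the loss. Gate low-side-scatter cells positive for CD11b and F4/80, then obtain absolute counts of the CD64-positive fraction.

Finally, repeat conditioning at a dose confirmed to deplete lung cells but preserve microglia throughout. Reduced freezing there would argue against a purely microglial explanation. Normal freezing would still leave other high-dose effects open. Whether lung macrophage loss alters behavior is not established.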